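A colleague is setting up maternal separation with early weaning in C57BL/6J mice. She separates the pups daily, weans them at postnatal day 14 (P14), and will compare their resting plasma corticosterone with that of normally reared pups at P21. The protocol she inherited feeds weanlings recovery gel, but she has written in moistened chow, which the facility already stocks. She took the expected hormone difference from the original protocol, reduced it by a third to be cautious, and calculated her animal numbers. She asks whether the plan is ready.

Most people would do as she did and shrink the old effect for safety. That assumes the effect survives the change of food. Pups weaned onto moistened chow tend to stay near control weight and corticosterone, whereas recovery gel alone leaves them lighter and raises the hormone. Gels low in protein and fat and lacking vitamins may add malnutrition to separation. On chow, there may be almost no rise to discount.

She should revise the plan as follows.

1. Choose the diet from the question. For separation with adequate nutrition, keep complete chow and consider behavior or stress reactivity as the primary outcome. For raised resting corticosterone, use gel alone and call the model combined separation and nutritional stress.

2. To replicate, match the product, formulation, amount, feeding window and chow access, since added chow weakens the effect. Read the current composition sheet. A working regimen is one cup for up to four pups, or two for larger litters, replaced every two to three days.

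3. Agree on humane endpoints covering failure to grow, and record rescue chow as a treatment change.

4. Pilot controls against separated pups on each candidate diet, with several litters each. Litters per group are about 16 × (SD/difference)², using the standard deviation of litter means, for 80% power at two-sided α = 0.05. If the difference is near zero, reconsider the diet or outcome.

5. To credit daily separation with any effect, include unseparated pups weaned early onto the same food.

6. Plot corticosterone against weight within each diet and sex. A rise confined to underweight pups suggests a nutritional contribution without proving it.

The evidence covers one strain at P21 and identifies no responsible nutrient, so her pilot matters. Normal values on chow would not mean that she performed the procedure badly.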